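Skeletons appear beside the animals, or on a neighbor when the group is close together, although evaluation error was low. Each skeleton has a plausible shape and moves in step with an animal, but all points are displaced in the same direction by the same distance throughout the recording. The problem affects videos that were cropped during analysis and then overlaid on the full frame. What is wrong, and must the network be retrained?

The crop offset is almost certainly missing, and you don't need to retrain. The network reports positions relative to the top left corner of the crop, while the overlay draws them relative to the corner of the full frame. Every point therefore shifts equally, usually up and to the left, sometimes landing on a neighbor. Evaluation error stays low because evaluation never involves that overlay.

1. Find the crop used for each video. In DeepLabCut, look for x1, x2, y1 and y2 in config.yaml or the cropping argument of the analysis call. The metadata pickle saved with the predictions is the better record if settings have since changed.

2. Confirm the diagnosis by plotting one frame's unchanged predictions on the cropped image. They should sit on the animals.

3. In a copy of the data, add the crop's left edge to every x coordinate and its top edge to every y coordinate. For a crop starting at x = 200 and y = 80, the point (50, 60) becomes (250, 140). Leave likelihoods alone.

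4. Regenerate the full frame overlay and check the beginning, middle and end, including a moment when the animals are close together.

If the skeletons were displaced down and to the right, the offset may have been added twice, once by the software and once by your script, so remove one addition. If a constant shift remains, check for swapped x and y offsets or another video's crop values.

Should the crop settings be lost, click a clear landmark, such as an isolated animal's nose, in about ten full frames, and use the median difference from its predicted position as the offset. You can also reanalyze the uncropped videos with the same network.

Speeds, distances traveled and distances between animals are unaffected by a constant shift. Recalculate anything that uses zones or objects defined on the full frame, and revisit any identities assigned from the displaced overlay.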